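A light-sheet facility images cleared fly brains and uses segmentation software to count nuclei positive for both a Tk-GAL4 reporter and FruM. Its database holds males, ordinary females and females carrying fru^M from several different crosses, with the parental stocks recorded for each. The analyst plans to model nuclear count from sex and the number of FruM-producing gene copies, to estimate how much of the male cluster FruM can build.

Start with how a count arises. Ignoring false detections, its mean is approximately C = p × N, where N is the number of neurons present and p is the fraction labeled and detected.

The proposed model assumes N = f(sex, k), with k the number of FruM-producing copies. Both fru^M/+ and fru^M/fru^4-40 females have k = 1, so it assigns them the same value. Yet females with the deficiency develop the full male set, while those with a wild-type allele are incompletely specified. The mechanism is unknown, but the model must become N = f(sex, allele 1, allele 2).

Now let M be the male mean, d the heterozygote shortfall, and w the fraction of these females that are fru^M/+. Pooling gives:

mean = (1 − w)M + w(M − d) = M − wd.

The estimate therefore depends on which crosses were submitted. Instead, recover complete genotypes, fit separate means, and judge sufficiency from fru^M/fru^4-40 females against males, including +/fru^4-40 males. Estimate d from your own heterozygotes. Give fru^FLP carriers separate categories, because that allele is hypomorphic. Finally, inspect dim nuclei manually, since low p can mimic low N.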